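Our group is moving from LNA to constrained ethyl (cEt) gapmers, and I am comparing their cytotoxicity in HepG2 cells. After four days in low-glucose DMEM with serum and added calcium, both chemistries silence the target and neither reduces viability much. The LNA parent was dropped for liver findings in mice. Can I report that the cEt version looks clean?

A clean verdict would rest on an assay that also passed your known hepatotoxic parent. Low-glucose DMEM still supplies roughly 5.5 mM glucose, which can let hepatoma cells live on glycolysis while their mitochondria are injured.

Rerun the comparison in DMEM with no glucose, adding galactose to 10 mM, FBS to 10% and an extra 9 mM CaCl₂. The cells must then rely on oxidative phosphorylation, and a damaging gapmer can produce much plainer cell loss and caspase activity. Titrate both compounds and a mouse-tolerated control to about 3 µM, keep parallel glucose plates, and take readings between two and five days. After subtracting blanks, divide by untreated wells with matching sugar and calcium.

Interpret the cEt curve only once the parent separates from the tolerated control and untreated galactose wells look healthy. Support for this approach is slim even for LNA, so add cEt oligos with known animal outcomes if you can. A negative would then justify further testing, although it would not establish liver safety.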